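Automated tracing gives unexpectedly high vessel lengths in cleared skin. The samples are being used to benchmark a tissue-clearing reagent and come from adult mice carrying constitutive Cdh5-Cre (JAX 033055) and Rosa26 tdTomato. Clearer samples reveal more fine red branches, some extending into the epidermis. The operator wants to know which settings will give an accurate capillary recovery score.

Branches entering the epidermis are the clue, because normal epidermis contains sensory endings but no blood vessels. This Cre strain recombines in nearly all lumbar dorsal root and nodose neurons, probably through fleeting promoter activity in the embryo. Cytoplasmic reporter is likely to fill their axons, which tracing software can score as capillaries. Adjusting brightness thresholds will not reliably separate the two.

To correct the score, counterstain for CD31 and accept only marker-positive tubular structures. Check that the antibody reaches the full imaging depth.

To confirm the source, section dorsal root ganglia from several untreated adults, including the levels supplying the sampled skin. Stain for NeuN and CD31, and count the proportion of neurons that are red. Vessels provide the positive control, and reporter-negative littermates reveal autofluorescence. Score sympathetic ganglia separately, as stellate neurons should be dark. This check matters because the pattern is established for just one allele, and skin axon labeling is a prediction.

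For future benchmarks, Tie2-Cre (JAX 008863) leaves dorsal root ganglion neurons unlabeled, although it marks blood-derived cells.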